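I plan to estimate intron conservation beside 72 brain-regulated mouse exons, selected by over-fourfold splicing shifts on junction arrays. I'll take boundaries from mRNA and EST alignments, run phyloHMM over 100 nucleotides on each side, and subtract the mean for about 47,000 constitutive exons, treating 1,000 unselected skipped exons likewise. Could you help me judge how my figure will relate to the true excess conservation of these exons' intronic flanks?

The subtraction works if everything other than the extra intronic constraint contributes about equally to both groups. Core splice signals occur in both and largely cancel. The 72 exons were also chosen for splicing shifts, so noise in their conservation scores played no part in selection and gives no winner's curse.

One error that might not cancel is exonic sequence counted as intron. Regulated exons may have additional splice sites that ESTs miss, leaving conserved coding sequence in the flanks. However, transcript alignments usually place junctions exactly, and the junction probes support their use. As a rough illustration, if one exon in ten had 20 hidden coding nucleotides, only 1% of the flanking sequence would be affected, adding at most 0.01 on a zero-to-one scale. An excess of 0.1 to 0.3 would need far more extensive misannotation to explain it.

A second is the smoothing in the phyloHMM, which lets a conserved exon raise the scores of adjacent bases. Constitutive exons do this too, so only the difference remains. If regulated exons added 0.2 over the nearest ten bases, the window mean would rise by roughly 0.02. That is a modest bias, and it can be checked by omitting those bases or rescoring with the exons masked.

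The figure should therefore be a reasonable estimate of the true excess for these 72 exons, perhaps high by a few hundredths, provided unaligned bases are handled identically in every group. It measures excess conservation score, so it should not be read as a fold change in evolutionary rate or extended to weakly regulated exons. The 1,000 skipped exons show how much accompanies skipping in general, although that set probably includes young or noisily spliced exons, so the gap between the two sets need not be specific to brain regulation.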